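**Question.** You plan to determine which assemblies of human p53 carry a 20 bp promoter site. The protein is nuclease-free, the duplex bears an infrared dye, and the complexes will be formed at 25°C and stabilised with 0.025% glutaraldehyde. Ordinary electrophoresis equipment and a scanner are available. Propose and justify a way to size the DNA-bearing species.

**Model answer.** Probe degradation, the customary fear, can be set aside because the protein is nuclease-free.

The difficulty is that sizing calls for a treatment that appears to destroy the evidence. Such appearances often mislead, because detection needs only a resilient fraction. Alkali separates DNA strands, yet cleaned alkaline extracts of bacteria can still support sequencing preparations that require paired ones.

Here one might reject SDS because glutaraldehyde reacts poorly with duplex DNA, and be left with native shifts that cannot size the complexes.

However, mildly fixed p53 keeps a short duplex during cold SDS electrophoresis, by an unknown mechanism. Bind for 15 minutes, fix for 20, and add sample buffer without heating. Run a 4–12% MOPS SDS gel at 4°C, including protein alone and a binding-defective mutant. Scan the dye, stain for protein, and overlay. Dye at the tetramer, around 260 kDa, and at further steps of 200–250 kDa identifies the assemblies that carry DNA.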